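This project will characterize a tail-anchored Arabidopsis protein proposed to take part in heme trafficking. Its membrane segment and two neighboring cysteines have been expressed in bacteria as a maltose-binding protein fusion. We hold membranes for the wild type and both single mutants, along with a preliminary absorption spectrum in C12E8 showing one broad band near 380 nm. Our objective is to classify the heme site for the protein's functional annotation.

Primary comparison. We will defer classification until the wild type has been examined in different detergents, because solubilization can remove a cysteine ligand from heme that stays bound. One membrane batch will supply preparations in fresh Triton X-100 (1% for extraction, 0.1% afterward), dodecyl maltoside (2% and 0.2%), and our existing C12E8 conditions. Each will have its own buffer baseline.

Decision rules. A Soret pair near 370 and 450 nm will be scored provisionally as two thiolates, and a pair near 360 and 421 nm as thiolate plus nitrogen. An isolated 370–385 nm band will be scored as one thiolate or free hemin. If conditions disagree, mutants and wild type will be purified concurrently in a detergent retaining six-coordination. Band shape will be the endpoint, since mutants may still carry heme.

Validation and reporting. Assignments will require coelution on gel filtration and confirmation by electron paramagnetic resonance. All conditions will be reported. Detergent sensitivity has little precedent and may be absent here. Any difference could reflect detergent identity or concentration, and the annotation will apply only to solubilized protein.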